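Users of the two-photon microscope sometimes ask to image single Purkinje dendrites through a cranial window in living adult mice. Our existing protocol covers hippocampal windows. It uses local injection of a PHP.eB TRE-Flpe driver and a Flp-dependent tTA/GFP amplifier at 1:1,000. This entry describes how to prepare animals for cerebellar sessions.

Most people would reuse the hippocampal mixture and raise the laser power, but that cannot reveal cells that never switched on.

1. Start at 1:30 driver to amplifier genomes, because leaky Flpe triggers labelling much less readily in Purkinje cells.

2. Hold the amplifier at 60% of the volume, because diluting everything cuts activation nonlinearly.

3. Also try 1:10 and 1:100, altering only the driver, because the cerebellar starting value is provisional.

4. After three weeks, pick the ratio with distinct arbors beside the injection centre, as density peaks at the centre.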